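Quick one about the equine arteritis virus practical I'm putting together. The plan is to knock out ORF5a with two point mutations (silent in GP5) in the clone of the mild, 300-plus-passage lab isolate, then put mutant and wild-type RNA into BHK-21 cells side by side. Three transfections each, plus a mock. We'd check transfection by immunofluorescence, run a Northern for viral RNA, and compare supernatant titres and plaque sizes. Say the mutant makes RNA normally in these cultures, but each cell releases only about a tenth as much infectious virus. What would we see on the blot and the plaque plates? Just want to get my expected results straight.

The Northern reports viral RNA inside the cells, while the titre counts infectious particles released. Plaque size reflects several successive rounds of release and infection, so a shortfall in each round compounds.

On a blot from the first cycle, roughly 10 to 12 hours after transfection, mutant and wild type should look alike. With a probe to the shared 3′ end, you'll see the genome and the nested set of subgenomic RNAs at the same sizes and similar intensities, given similar transfection by immunofluorescence. Two point mutations won't shift any band. Harvest early, because later the wild type will have spread to more untransfected cells and may give stronger bands for that reason alone.

First-cycle supernatants from the mutant should give about a tenth as many plaques at the same dilution, so the titre is about one log lower. The plaques should also be distinctly smaller, though not by any fixed factor. The titre gap may widen during further rounds and then narrow once the wild type has destroyed its monolayer. The mock should give no viral bands or plaques.

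A heavily passaged isolate in hamster cells might depend on ORF5a differently from a field virus in horses, but your prediction concerns these cultures, and both viruses share the same background and cells. So your expected results are a normal early blot, a roughly tenfold lower titre and small plaques.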